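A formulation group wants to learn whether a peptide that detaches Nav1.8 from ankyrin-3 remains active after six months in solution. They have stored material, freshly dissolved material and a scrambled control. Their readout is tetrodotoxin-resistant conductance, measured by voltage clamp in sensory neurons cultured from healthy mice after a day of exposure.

Conductance scales with surface channel number. As a working model, write G = B + S(1 − f), where B is baseline conductance, S is the ankyrin-dependent addition from sensitization, and f is the fraction the peptide removes. Scramble minus peptide then equals fS. At rest S is near zero, so intact and degraded material look alike. Therefore, follow pretreatment with 250 µM 8-Br-cAMP for 30 minutes at 37°C, record immediately, and compare each sample with stimulated scramble. The mechanism is unproven, so verify that stimulation raises scramble conductance and that fresh peptide lowers it.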